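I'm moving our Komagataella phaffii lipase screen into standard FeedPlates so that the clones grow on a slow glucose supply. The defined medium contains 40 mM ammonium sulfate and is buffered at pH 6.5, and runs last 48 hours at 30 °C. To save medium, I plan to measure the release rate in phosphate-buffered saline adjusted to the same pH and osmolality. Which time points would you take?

Change the liquid before choosing time points, and use your complete medium without yeast. It contains 80 mM ammonium, and anything above roughly 20 mM cuts the standard plate's measurable glucose delivery by about half. Saline would therefore promise around twice the real feed, however carefully you adjust it. Ammonia may react with glucose within the silicone, but nobody has established what the products are or whether cells can use them.

Set up eighteen wells at your working volume and 30 °C. Harvest three each at 4, 8, 16, 24, 36 and 48 hours, weighing to account for evaporation. Assay glucose and convert it to milligrams per well.

Fit m = v × t + m0. The slope v is your feed rate, and the intercept m0 captures the early burst, so keep it. Drop any points above about 13 mg, where release saturates.

During the screen, confirm that glucose is nearly undetectable and oxygen transfer has dropped to a low plateau after the batch phase. Recalibrate if you change medium or plate type, because formulations differ in their sensitivity.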